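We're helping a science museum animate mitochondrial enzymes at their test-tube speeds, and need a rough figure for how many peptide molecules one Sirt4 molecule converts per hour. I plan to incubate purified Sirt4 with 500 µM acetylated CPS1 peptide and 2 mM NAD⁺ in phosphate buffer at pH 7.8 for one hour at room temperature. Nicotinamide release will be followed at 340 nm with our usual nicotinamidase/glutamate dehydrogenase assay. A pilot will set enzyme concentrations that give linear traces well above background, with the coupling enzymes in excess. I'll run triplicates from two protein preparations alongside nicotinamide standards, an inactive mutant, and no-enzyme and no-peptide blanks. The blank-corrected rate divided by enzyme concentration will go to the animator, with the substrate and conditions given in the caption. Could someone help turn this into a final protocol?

Your design should give the animator a sound figure. Sirt4 is a weak deacetylase, so the likeliest difficulty is a small signal against spontaneous NAD⁺ breakdown and drift at 340 nm, which your pilot and no-enzyme blank already address. Sirt4 might release some nicotinamide without converting peptide, but the no-peptide blank estimates that, and the inactive mutant should expose a contaminating deacetylase.

The coupling system could also interact with the reaction. Glutamate dehydrogenase is itself a Sirt4 target, and 2 mM NAD⁺ may slow it, but partial inhibition should not matter while it remains in excess. Its reduced cofactor could inhibit Sirt4 somewhat, while nicotinamidase removes an inhibitory product. I doubt either would shift the rate enough to spoil a rough speed under stated assay conditions. Other acyl groups may turn over much faster, but your caption names the substrate, so that does not mislead either.

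Go ahead as planned. Prepare phosphate buffer at pH 7.8 with 500 µM peptide, 2 mM NAD⁺ and your usual amounts of nicotinamidase, glutamate dehydrogenase, α-ketoglutarate and reduced cofactor. Let the mixture settle at room temperature, start with Sirt4 at the concentration chosen in the pilot, and read at 340 nm every minute for an hour. Run both preparations in triplicate alongside the mutant, both blanks and nicotinamide standards in the same mixture. Fit the linear portion of each trace, subtract the no-enzyme slope, and remove any additional peptide-independent rate without subtracting the shared background twice. Use the standards to convert the result to µM nicotinamide per hour, then divide by µM Sirt4. Since each deacetylation releases one nicotinamide, this gives peptides per enzyme molecule per hour. Send the mean of the two preparations to one or two significant figures with your caption, and let the animator know that single conversions may well be minutes or more apart.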